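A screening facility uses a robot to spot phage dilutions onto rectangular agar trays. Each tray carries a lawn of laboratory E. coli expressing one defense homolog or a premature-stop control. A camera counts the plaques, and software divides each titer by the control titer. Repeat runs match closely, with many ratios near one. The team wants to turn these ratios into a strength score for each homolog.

The usual score is the plaque ratio itself, but it can miss reduced yield, whoever does the counting.

Suppose an infection normally releases b progeny, and defense leaves a fraction f. If fb remains large enough to make a visible plaque, each founding phage still counts once, and the ratio stays near one on every run.

In liquid with excess cells, n cycles ideally give amplification R = b^n in the control and (fb)^n with defense. Therefore log10(control R / defended R) = −n log10(f). With f = 0.1 and two cycles, that is two logs of protection.

So measure this for every pair. Infect equally dense, equally induced, equally fast-growing cultures at 0.001 to 0.01 phage per cell. Sample once the control has amplified a hundredfold, before it plateaus. Remove cells, titer on one defense-free host, and divide by a cell-free input titer to obtain R. Average log protection over at least three biological replicates, and rank within phages, since n varies.

Experimental support covers only one defense family, so retain the camera's ratios for comparison.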